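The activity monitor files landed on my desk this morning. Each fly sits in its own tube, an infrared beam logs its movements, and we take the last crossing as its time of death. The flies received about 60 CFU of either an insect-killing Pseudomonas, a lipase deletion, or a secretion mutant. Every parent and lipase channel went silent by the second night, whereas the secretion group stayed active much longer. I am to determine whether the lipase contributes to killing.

A quick verdict of "no contribution" would confuse precise timing with a sensitive assay. If 60 cells overwhelm a fly with or without the lipase, recording every minute will not uncover its role. The secretion mutant tells me only that a major impairment is visible.

I need a run in which a few parent channels stay active. I will titrate down by threefold steps to roughly 90–95% mortality, then load all strains at that dose and at three times it, mixing over 50 flies per group across the monitors. I will plate the inocula to check that they match, and calculate exp(−m), the uninfected fraction at mean dose m, to see whether it could account for survivors.

Recording should last about four days, with living flies confirmed by eye and censored at the end. Each dose gets its own log-rank comparison with the parent, plus death times and final survival. If the curves separate only at the lower dose, and do so again with independent cultures, I will infer a small contribution.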